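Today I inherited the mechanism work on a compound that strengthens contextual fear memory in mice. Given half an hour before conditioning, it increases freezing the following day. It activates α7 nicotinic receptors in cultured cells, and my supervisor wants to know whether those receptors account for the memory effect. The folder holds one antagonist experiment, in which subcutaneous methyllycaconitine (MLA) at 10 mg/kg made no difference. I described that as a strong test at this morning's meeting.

Above all, I must choose a blocker by its measured occupancy in brain. I was wrong this morning: that MLA injection might occupy roughly one α7 receptor in six, so unchanged freezing decides nothing. NS-6740 at the same dose and route should occupy almost all of them. The evidence is sparse and labs differ, so I will test both in spare mice at our conditioning time, taking occupancy as the fraction of specific forebrain α7 radioligand binding lost relative to vehicle. Once I see near saturation, I will challenge our lowest dependable compound dose.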